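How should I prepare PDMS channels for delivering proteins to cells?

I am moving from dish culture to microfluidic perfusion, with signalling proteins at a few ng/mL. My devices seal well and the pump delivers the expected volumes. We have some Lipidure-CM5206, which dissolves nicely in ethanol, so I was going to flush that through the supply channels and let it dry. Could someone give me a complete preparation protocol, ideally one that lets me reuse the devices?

**Best answer:** Change your solvent to one part absolute ethanol and nine parts chloroform by volume. This MPC polymer does dissolve in ethanol, but PDMS coated that way can pick up nearly as much protein within a few hours as if you had done nothing. Your cells could be underdosed with no visible warning.

People normally avoid solvents that swell PDMS. Here swelling seems to be what helps, with the expanded surface admitting polymer chains and gripping them as it contracts.

Start with fully plasma-bonded devices and work in a fume hood. You want 0.5 wt%, so polymer mass = solvent mass × 0.005/0.995. Ten millilitres of the mixture weighs about 14.2 g and takes 71 mg.

Push the solution in and back out using a glass syringe and PTFE tubing, keeping it away from polystyrene, acrylic and anywhere cells need to stick. Sacrifice one device to find a contact time that causes no distortion or delamination, trying short times first.

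Next, remove the chloroform, which is toxic to cells. You could try a night of venting and then vacuum, though that schedule is not validated. You are finished when the dimensions are back to normal and the weight has levelled off. Sterilise and flush with buffer before use.

To see whether it worked, compare a bare channel, your ethanol version and the chloroform version. Perfuse each for three hours with roughly 0.2 mg/mL FITC-BSA in medium (5 µL/min suits a 1 mm × 200 µm section), rinse with water and image with identical confocal settings. Subtract background and divide each coated signal by the bare signal. Only the chloroform version should be substantially darker.

The protection tolerates several rounds of ethanol washing and heat sterilisation, though you should retest after yours. Support for the recipe is narrow and albumin-based, so check how much of your actual protein reaches the outlet at your usual dose.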